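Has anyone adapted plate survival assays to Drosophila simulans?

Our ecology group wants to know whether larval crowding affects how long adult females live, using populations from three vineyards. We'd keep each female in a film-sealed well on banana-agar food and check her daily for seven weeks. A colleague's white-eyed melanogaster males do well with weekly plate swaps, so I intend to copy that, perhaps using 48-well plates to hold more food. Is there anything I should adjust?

Swap plates every 2–3 days. Sealed wells tend to get too wet, and the merging droplets appear to kill flies. Tolerance differs even within melanogaster, so your colleague's success says little about your populations. Accidental deaths could pass for an effect of vineyard.

Moving to 48 wells is unlikely to protect them and could reduce late-life survival. Use 96 wells with roughly 170 µL each, applying film after the food has cooled and lost its surface moisture. Slit a cross above each female so you can aspirate her, awake, to the same position on the next plate. Keep temperatures uniform.

Support for this comes from males of a few melanogaster strains, and condensation is only the suspected cause. If you want weekly swaps, first test both schedules on replicate plates beside ordinary vials, using females from every group for the whole seven weeks. A short pilot can miss trouble in old flies. Watch for soaked bodies and mortality that drops after each swap, then give all groups the schedule your most vulnerable one needs.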